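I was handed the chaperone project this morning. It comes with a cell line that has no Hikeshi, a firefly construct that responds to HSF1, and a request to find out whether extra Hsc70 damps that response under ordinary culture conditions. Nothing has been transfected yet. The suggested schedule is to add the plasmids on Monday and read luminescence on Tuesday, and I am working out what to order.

Where will my extra protein end up? With its carrier gone, it will be mostly cytoplasmic at any dose. It would largely miss nuclear HSF1 yet could preserve luciferase, one of its clients, so I should actually expect more light. I therefore need Hsc70 with a classical nuclear localization signal. I'll titrate it against untargeted and export-tagged versions, image them, and require both luminescence and DNAJB1 mRNA to drop. Support for the rise is narrow and preservation is conjecture, so I'll also test each construct on constitutively expressed firefly luciferase.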